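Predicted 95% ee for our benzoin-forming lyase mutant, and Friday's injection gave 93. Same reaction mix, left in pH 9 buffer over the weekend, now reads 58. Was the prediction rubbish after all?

Probably not. Friday's 93% is the fair test of the prediction, and the two agree well. Benzoins have an acidic proton at the stereocentre and racemise through the enediol, so a weekend at pH 9 could easily explain 58%.

There are three possibilities, likeliest first:

- The buffer racemised the product. Run at pH 7 to 7.5 if the enzyme allows, and extract as soon as the reaction finishes.
- The enzyme eroded the ee. Benzoin formation is reversible, and repeated cleavage and resynthesis drift towards the racemate. Use less enzyme and stop before conversion plateaus.
- A degradation product is sitting under the minor peak. Benzoins oxidise to benzils in alkaline, aerated solution, so compare UV spectra across both peaks and adjust the separation if they differ.

To tell the first two apart, incubate freshly extracted product in pH 9 buffer with and without enzyme plus cofactors, alongside an enzyme-free pH 7 control. Measure at 0, 24 and 72 hours. Similar losses in both pH 9 vials implicate the buffer, while a faster loss with enzyme implicates reversibility.

For the number you report, run fresh triplicates and sample early, since even Friday's value may have slipped a little. Extract straight into ethyl acetate, dry the extracts and store them at minus 20 °C.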